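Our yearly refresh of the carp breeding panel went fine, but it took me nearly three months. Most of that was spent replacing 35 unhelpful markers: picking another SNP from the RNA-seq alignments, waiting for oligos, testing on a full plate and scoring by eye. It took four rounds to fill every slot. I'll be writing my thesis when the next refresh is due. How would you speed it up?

I'd test several candidates for every slot at once, since most of your time went on repeating the order and test cycle. Filling 35 slots in four rounds suggests that roughly half to two thirds of candidates work. At that rate, three per slot should leave only about one to five gaps after one round. You'll buy more oligos, but could finish in three or four weeks.

1. Rank the candidates now, while you remember what worked. Use this year's results to set filters for read depth, minor allele support and clean flanks. Map them to the carp genome to avoid exon boundaries and duplicated loci, a particular problem in common carp.
2. Order about 105 assays together at the smallest scale. Unless a particular gene matters, switch to nearby genes where a predicted SNP proved monomorphic, because the same misleading reads may support that contig's other SNPs. If the assay simply failed, a site clear of the old oligos is probably as good as a fresh contig. If slots are interchangeable, about 75 assays should do.
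3. Screen each on 22 representative broodstock and two blanks, which fits four assays on a 96-well plate. Only the winners need a full plate, ideally including some parents and offspring to expose null alleles.
4. Let the software call genotypes, and inspect only the finalists and flagged plots. Set the pass criteria beforehand, for example distinct clusters, a call rate of at least 95% and, for parentage, a minor allele frequency above 0.2.
5. Freeze every successful spare as a ready replacement, and agree beforehand that a few empty slots are acceptable if assignment power holds.

If you can, do the screening before you start writing, and leave a colleague the DNA plates and a short protocol. With enough validated spares, the refresh becomes a swap and one confirmation run.

If money is easier to find than time, send the candidate list to a genotyping service for design and validation. And if you lose about 35 markers every year, consider sequencing pooled broodstock DNA once, so that you choose from allele frequencies in your own fish.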